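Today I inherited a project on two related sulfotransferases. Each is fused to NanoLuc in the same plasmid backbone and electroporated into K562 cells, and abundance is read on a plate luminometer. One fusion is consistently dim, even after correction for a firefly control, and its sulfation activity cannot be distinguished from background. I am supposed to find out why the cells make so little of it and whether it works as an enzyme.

My first job is to see whether the gap survives a change of vector. It is tempting to think that an identical backbone drops out of the comparison, but it may hamper one coding sequence and hardly trouble the other. More wells would only reproduce that effect, and firefly cannot report on it. I could spend months explaining something that vanishes in another plasmid.

1. I will read our vector maps from promoter to start codon and pick one with a different 5′ untranslated region. Both fusions must move, since both might improve. Their tags and Kozak sequences will stay as they are.
2. I will electroporate the four constructs side by side, with at least two independent DNA preparations apiece, and repeat on separate days. Diluting the lysates will show whether bright and dim samples both read linearly.
3. I will subtract blanks, normalize to lysate protein, and calculate R = dim fusion / bright fusion for each backbone. To judge whether R changes, I will test the protein-by-vector interaction on log signals.
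4. If it changes, I will report that the comparison depends on the construct. If R comes close to one, I cannot call either enzyme inherently hard to express. If the dim fusion stays far behind, measuring mRNA and turnover becomes sensible.
5. For sulfation, I will match measured enzyme levels, even if that takes a different vector for each. I will subtract the activity of control cells and include a catalytically dead mutant that expresses normally. Better expression might uncover activity, although equal abundance need not mean equal activity.

The evidence for this effect is narrow, and its mechanism is unsettled. Even a rescue would not prove that the untranslated region was responsible. Until I have checked, my updates will name the plasmid and say only that one fusion accumulates less from it in K562 cells.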